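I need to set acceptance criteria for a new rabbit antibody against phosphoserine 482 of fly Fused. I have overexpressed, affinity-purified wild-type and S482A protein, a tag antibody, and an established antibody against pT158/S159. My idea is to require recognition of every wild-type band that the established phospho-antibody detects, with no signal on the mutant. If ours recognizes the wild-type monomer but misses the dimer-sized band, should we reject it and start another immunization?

That criterion would reject a good antibody. The SDS-resistant Fused dimer carries pS482 but keeps it inaccessible on a Western blot, whereas pT158/S159 stays detectable. Your reference antibody therefore proves that the dimer transferred, without showing that an antibody could reach serine 482.

First test specificity on ordinary monomers, comparing wild type with S482A at matched tag signal. Routine preparation is fine for this.

To include the dimer in the validation, locate it on an SDS gel by the size markers and cut it out, so that existing monomers cannot supply the signal. Electroelute it, concentrate it, and store it for 4 to 8 days at −18°C in 2× SDS loading buffer. Run this beside an equal aliquot of intact isolated dimer, and probe with the new antibody and the tag antibody. The tag must show monomer in the treated lane and dimer in the other. A gain in pS482 signal per unit of tag means that the assembled protein was hiding the site.

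Drop the requirement to recognize intact dimer, and judge the antibody by its specificity on monomers.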